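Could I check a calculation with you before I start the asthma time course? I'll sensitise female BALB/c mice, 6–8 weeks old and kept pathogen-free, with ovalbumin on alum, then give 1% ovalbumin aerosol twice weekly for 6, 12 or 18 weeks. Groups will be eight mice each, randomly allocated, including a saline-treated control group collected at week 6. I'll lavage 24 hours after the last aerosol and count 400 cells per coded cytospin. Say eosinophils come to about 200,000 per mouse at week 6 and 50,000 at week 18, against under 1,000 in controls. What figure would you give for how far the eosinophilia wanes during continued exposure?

The drop is 200,000 minus 50,000, or 150,000 eosinophils per mouse. Your controls are only collected at week 6, so could another twelve weeks of age and handling shift the baseline enough to matter? Clean, saline-treated BALB/c mice have almost no lavage eosinophils at either age, and yours start below 1,000. Even a fivefold rise to 5,000 would leave 45,000 above baseline against about 199,000, making the fall roughly 77% instead of 75%. That is far smaller than the likely scatter among eight mice, so the direct comparison is fine.

I'd report a fall of about 75%, or fourfold, between weeks 6 and 18, with substantial eosinophilia still remaining.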